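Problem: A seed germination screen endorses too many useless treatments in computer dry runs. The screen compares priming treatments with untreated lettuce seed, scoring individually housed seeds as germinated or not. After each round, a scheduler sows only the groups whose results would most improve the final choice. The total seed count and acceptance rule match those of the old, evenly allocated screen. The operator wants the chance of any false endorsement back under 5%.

A quick diagnosis would clear the scheduler because the seed count is unchanged. Yet dropping groups by expected loss can itself raise false endorsements. Probably a treatment with a fortunate first round stops being sown and keeps its flattering score. That cause is unconfirmed, so look for it in the dry-run logs.

To fix the screen, disable the scheduler and confirm that one full-size sowing has adequate power with error below 5%. Otherwise, change the seed count or required margin. Restore the scheduler, hold the total constant, and give all simulated groups the untreated germination rate. Increase the initial sowing by one round's worth of seed at a time until no more than 5% of runs endorse anything. Recheck power with a worthwhile treatment present.

Leave early termination until this passes. Then replay both sets of runs, ending each when another round's expected improvement in the probability of a correct choice is at most a cutoff. Use the highest cutoff that preserves both error and power, and verify it on new runs.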